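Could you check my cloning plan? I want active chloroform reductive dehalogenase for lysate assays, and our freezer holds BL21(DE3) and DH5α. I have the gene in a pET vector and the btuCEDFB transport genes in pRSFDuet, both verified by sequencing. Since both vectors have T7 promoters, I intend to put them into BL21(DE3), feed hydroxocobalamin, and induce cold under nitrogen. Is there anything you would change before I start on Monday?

Lysate activity arises only from molecules that fold and acquire cobalamin and both iron-sulfur clusters, and your proposed system may make few of those. Reclone the dehalogenase under trc and use DH5α, which can be substantially better even with its own B12 transport. Keep your pRSFDuet helper as it is. Without T7 polymerase it can still roughly double cobalt loading and activity, perhaps through background transcription. The evidence is slim, so run the same plasmids in both hosts, include an empty-helper control, and choose by product formed per amount of cells.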